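When you test feces for parasites by PCR, consider inhibition before trusting a negative. Cat feces extracted directly on a magnetic-bead instrument (TANBead Maelstrom 4800) can delay a Cryptosporidium PCR by about six cycles, and direct extraction can miss real positives. Washing the feces in chloroform:methanol first typically cuts the delay by three to four cycles. Ruling out the wash for fear of losing parasite DNA forfeits that gain. In this system, washing raises total yield by absorbance, keeps existing positives, and can reveal new ones.

The delay shrinks because the wash reduces inhibitors carried into the extract. One possible explanation is that the solvent removes inhibitory lipids, but mixing, discarding liquid and drying might help even without chloroform. The added detections could reflect less inhibition, better recovery of parasite DNA, or both.

Check for inhibition first, then pilot the wash as written.

1. Take about ten direct extracts that lack your assay's target. Add a fixed spike of target DNA to separate reactions containing 2 µL of each, and to water controls in the same run. Subtract the mean water Ct from each extract's Ct. As working cutoffs, a delay above 1 cycle indicates inhibition, and above 3, strong inhibition.
2. If inhibition is strong, prepare paired 100 mg aliquots, including known positives stored like your samples.
3. In a fume hood, mix one aliquot of each pair vigorously with 1 mL of chloroform:methanol (2:1, v/v) for 30 seconds, then vortex for 10 seconds.
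4. Centrifuge for 5 minutes at 2,000 rpm, discard both liquid phases, and dry the solids at 40°C for 10 minutes.
5. Extract both aliquots as usual. Compare spike delays in negatives and parasite Cts in unspiked positives, since the spike cannot reveal DNA lost during washing.

Expect a partial cure. Where direct extracts are strongly inhibited, most stay somewhat inhibited after washing and nearly half strongly, so keep checking the spike. For a strongly inhibited negative, try dilution or repurification first, and keep the undiluted result because dilution also lowers the target.

Don't assume that the benefit carries over to other kits, PCR mixes, hosts, or free or very scarce parasite DNA, or that the wash beats bead beating or inhibitor-removal buffers.

A clear positive from a direct extract still stands. Direct extraction also remains right if a low dose of intact parasites added to the stool is fully recovered and amplifies on time.

Adopt the wash if it reduces the spike delay and your known positives all amplify at least as early.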